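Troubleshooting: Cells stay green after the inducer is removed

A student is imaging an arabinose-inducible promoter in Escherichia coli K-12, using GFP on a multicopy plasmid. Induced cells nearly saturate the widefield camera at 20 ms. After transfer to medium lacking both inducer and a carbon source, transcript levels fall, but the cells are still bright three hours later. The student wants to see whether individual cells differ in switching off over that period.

The likely cause is that GFP is long-lived and nongrowing cells do not dilute it. Add an ssrA degradation tag with the usual ASV ending.

That choice goes wrong when there is little signal to spare. In Streptococcus pyogenes, ASV makes single-copy mNeonGreen nearly impossible to see by widefield imaging, while LDD preserves visibility and still halves in about three hours. This student has E. coli with a multicopy reporter bright enough to fill the camera's range in a brief exposure. ASV is well established in this host, and LDD would be expected to remain largely stable.

Build the ASV version, adjust the exposure, and confirm that induced cells clearly exceed a promoterless control. Measure turnover by blocking translation with an antibiotic to which the strain is susceptible. Using background-subtracted values, take k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Do this in the washout medium as well, since starvation can change degradation. Then image the washout normally, comparing cells against the blocked sample to identify any that continue making GFP.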